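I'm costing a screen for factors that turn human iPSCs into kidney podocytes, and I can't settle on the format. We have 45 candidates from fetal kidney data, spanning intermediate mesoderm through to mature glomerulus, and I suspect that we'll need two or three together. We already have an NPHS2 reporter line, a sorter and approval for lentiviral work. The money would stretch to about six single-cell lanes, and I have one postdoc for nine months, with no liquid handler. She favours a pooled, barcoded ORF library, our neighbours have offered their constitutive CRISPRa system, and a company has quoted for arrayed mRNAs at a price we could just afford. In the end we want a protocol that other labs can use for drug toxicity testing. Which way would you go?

I would go with your postdoc's pooled, barcoded ORF library, made doxycycline-inducible. Your 45 candidates give 990 pairs and 14,190 triples, too many to array by hand. Constitutive CRISPRa activates genes unevenly and leaves early factors on, which could block maturation.

- Use months 1 to 3 to obtain the ORFs and pilot delivery, aiming for about three integrations per cell. Keep barcodes close to the ORFs to limit swapping, and check that your single-cell chemistry captures them, even with dox off.
- In months 4 and 5, screen about 10 million transduced cells per replicate, both as iPSCs and after brief intermediate mesoderm induction. Include uninduced controls. Split each pool between continuous dox and withdrawal around day 4, since some factors may need to stay on, while normally transient ones may need to fall before a late marker like NPHS2 appears. Sort around days 7 and 14, and rank factors cheaply by bulk barcode sequencing.
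- Spend four lanes on reporter-positive cells, with some hashtagged negatives, to recover combinations and compare their identity with fetal podocytes. Save two for validation.
- Use months 6 to 9 to test the best five to ten combinations individually, dropping each factor in turn, varying the length of induction and trying early factors before late ones.

For distribution, put the winners in an inducible piggyBac or safe-harbour construct. Buy mRNAs only for those winners, if other labs need integration-free delivery. Arrayed mRNA would be the better screen only with about ten candidates.

NPHS2 alone does not establish usefulness for toxicity testing, so check nephrin localisation, stability after dox withdrawal and doxorubicin responses in two further iPSC lines.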